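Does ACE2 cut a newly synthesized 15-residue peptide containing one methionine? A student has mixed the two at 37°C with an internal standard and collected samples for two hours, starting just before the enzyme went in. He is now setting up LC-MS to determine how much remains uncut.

Tracking the starting mass is customary, but it confuses oxidation with cutting. Since starting peptide = unmodified + oxidized full-length + cut, it follows that uncut = unmodified + oxidized full-length. The oxidized term can near half the total within two hours.

Therefore, also record ions 16/z and 32/z above the parent, where z is charge. Assuming similar responses, sum all full-length areas, divide by the internal standard area, and express this relative to time zero. Do so for each sample, because enzyme-free controls may oxidize differently, although evidence on this is limited.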